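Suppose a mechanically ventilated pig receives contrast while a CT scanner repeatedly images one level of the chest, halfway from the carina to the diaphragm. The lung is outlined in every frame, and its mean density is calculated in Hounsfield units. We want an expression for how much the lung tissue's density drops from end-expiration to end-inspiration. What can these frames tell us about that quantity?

A hasty subtraction would credit the whole difference between frames to one piece of tissue, although the lung moves and the plane does not.

Let z be distance cranial to the plane, and let E(z) and I(z) be mean density at end-expiration and end-inspiration. The observed fall is

F = E(0) − I(0).

If inspiration moves tissue caudally by d, the tissue that ends in the plane began at z = d. Its own fall is

T = E(d) − I(0).

For a locally straight profile with slope g, E(d) = E(0) + gd, so

T = F + gd.

In ventilated pigs on contrast-enhanced dynamic CT, density at this level rises cranially by roughly 3 HU per millimetre. A few millimetres of caudal travel would make gd about 5–15 HU, so F probably understates T.

This algebra treats the slice as moving in one piece. Real displacement varies across it and may differ between breath holds and tidal breathing. Adjusting F by gd has not been shown to recover T, so use the expression only for the likely direction of bias.

That direction needs local evidence, since laboratories obtain different results.

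1. In a few animals, acquire three adjacent 5 mm slices simultaneously during ventilation, centred on your plane, with your usual contrast and segmentation.
2. Calculate g = (cranial mean − caudal mean)/10 mm, separately for each breath phase and injury group.
3. Follow a landmark, such as a vessel branch, to confirm that d is positive.

None of these expressions involves the whole lung, so they cannot establish agreement with it.

Report F unadjusted, as a fixed-plane change. If g is near zero, expect little motion bias. If g is negative with caudal travel, state that F may exaggerate T. Describe F as probably conservative only when g and d are both positive.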